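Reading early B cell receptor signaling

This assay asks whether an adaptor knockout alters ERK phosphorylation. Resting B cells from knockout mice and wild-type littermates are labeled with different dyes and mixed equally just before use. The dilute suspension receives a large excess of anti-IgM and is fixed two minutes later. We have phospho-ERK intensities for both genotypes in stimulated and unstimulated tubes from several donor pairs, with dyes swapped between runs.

1. Confirm the stimulus and timing. A wild-type partner becomes an unreliable baseline when mutant cells can deprive it of something scarce, as can happen with T cell help over days in a shared host. Here the cells developed apart and spend two minutes with excess ligand. Neither can deprive the other, so proceed with the ordinary within-tube comparison.

2. Gate single B cells and separate the genotypes by dye, because mixed doublets would blur their signals.

3. Subtract each population's unstimulated median intensity from its stimulated median. This separates the induced response from resting differences.

4. Subtract the wild-type response from the knockout response for each donor pair. Pairing is useful because both populations experienced identical timing, fixation and staining.

5. Calculate the mean difference and its confidence interval across donor pairs, since repeated tubes are only technical replicates. Check that the dye swaps agree to exclude a labeling effect.

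6. Report the result as a difference in the knockout cells' early response. No extra mixes are needed to test for suppression of their partners.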